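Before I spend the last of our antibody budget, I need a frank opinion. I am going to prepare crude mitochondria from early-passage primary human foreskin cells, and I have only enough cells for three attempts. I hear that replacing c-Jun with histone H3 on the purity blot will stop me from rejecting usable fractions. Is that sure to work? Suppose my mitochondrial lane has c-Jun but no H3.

Yes, the swap avoids the false alarm from Jun, and you should keep a fraction like that. It does not certify the absence of everything nuclear, since H3 follows chromatin and misses leakage of soluble nuclear proteins.

Both c-Jun and Jun-D reside in the mitochondria of HepG2 cells, and both bind mitochondrial DNA in primary foreskin cells too. Your cell type gives a similar fractionation pattern, although that particular observation lacks published blots. Neither protein belongs on your purity panel.

For each attempt, resolve equal nuclear, cytosolic and mitochondrial protein loads, up to 21 µg, by 10% SDS-PAGE and blot onto PVDF. Start anti-H3 at 1:5,000, and identify the mitochondria with anti-VDAC1 at 1:1,000. Should the mitochondrial sample plainly contain H3, try respinning and retesting it before you use more cells.

Buy the H3 antibody, and accept each preparation whose nuclear lane has strong H3 and whose mitochondrial lane has VDAC1 without H3.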